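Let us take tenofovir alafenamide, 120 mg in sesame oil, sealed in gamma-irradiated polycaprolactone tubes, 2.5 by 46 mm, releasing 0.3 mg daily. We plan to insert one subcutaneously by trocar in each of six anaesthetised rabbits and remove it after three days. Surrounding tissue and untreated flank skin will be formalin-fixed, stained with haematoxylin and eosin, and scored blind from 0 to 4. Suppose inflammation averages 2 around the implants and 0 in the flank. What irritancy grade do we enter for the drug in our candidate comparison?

We first have to ask what the flank comparison measures. The implant site has had a trocar driven through it and has held a polymer tube for three days, with possible seepage of oil, while the flank has had none of these. Day three falls within the acute response to wounding and a foreign body, when we expect neutrophils, macrophages, oedema and fibrin even around an inert implant. That alone could plausibly score 1 or 2, which is as large as our whole effect. The roughly 0.9 mg of drug released might account for most of the inflammation or for none of it, and blind scoring cannot separate those possibilities.

We therefore need an identical irradiated tube containing only sesame oil, inserted the same way on the opposite side of each rabbit. The paired difference would estimate the drug's contribution, and a further group at about four weeks would show what persists once the wound has settled. For now, we record a score of 2 for the complete implant and its insertion, and enter the drug's irritancy grade as not determined.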